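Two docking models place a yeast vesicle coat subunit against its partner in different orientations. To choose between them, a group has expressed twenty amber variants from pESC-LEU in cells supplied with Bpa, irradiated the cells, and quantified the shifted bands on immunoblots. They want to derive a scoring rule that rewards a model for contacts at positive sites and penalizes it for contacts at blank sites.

Repair the vector and remeasure before scoring any blank. The reason follows from how a band forms.

Let N be the amount of full-length protein, f the fraction containing Bpa, and p the probability that such a molecule captures its partner. The cross-linked amount is S = N × f × p. With detection limit D, a blank shows only that p < D/(N × f). As N × f falls, this bound loosens until it excludes nothing, and penalties can reject the correct model.

In pESC-LEU, a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon reportedly reduces incorporation greatly. Dividing by N is no sure remedy, because the unknown mechanism might lower f.

Therefore excise the gene's HpaI–SfoI segment, after checking that both sites are unique, and religate. Verify the junction and growth without leucine, then rebuild the variants. No fold change is established, so compare one variant on both backbones. Once a known contact gives a shift requiring Bpa and light, reward positives and penalize blanks only lightly, since Bpa reaches about 3 angstroms.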